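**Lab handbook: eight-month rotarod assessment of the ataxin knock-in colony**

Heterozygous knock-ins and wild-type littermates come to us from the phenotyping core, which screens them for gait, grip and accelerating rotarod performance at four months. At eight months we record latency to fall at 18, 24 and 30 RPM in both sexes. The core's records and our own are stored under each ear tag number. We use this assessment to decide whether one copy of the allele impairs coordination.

Time on the rod reflects what a mouse has learned as well as how coordinated it is. The core's short screen may give impaired knock-ins enough practice to equal their littermates at all three speeds.

1. **Hold back littermates from the screen.** Run our assessment as their first motor test at eight months. This is the main safeguard. Screening both genotypes alike is no substitute, since they may benefit by different amounts, and a bigger cohort carries the same bias.
2. **Copy each mouse's motor history into the results sheet.** Include ages and numbers of trials. Treat accelerating runs as training, because skill can transfer between protocols and may last for months.
3. **If every mouse was screened, add a rapidly reversing rod.** A hard task they have never met may expose what practice has covered.
4. **Rerun the fixed speeds within days of the reversals.** If knock-ins now fail both, they may simply have declined with age.
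5. **Graph by trial and sex before combining data.** A deficit may appear in just one session or one sex.
6. **Read the tests together.** If only naive knock-ins are impaired, or only the reversals separate the genotypes, suspect compensation. Bear in mind that reversals are harder as well as newer. If these checks are normal too, preserved coordination is supported.
7. **Randomise when you need a direct answer.** Allocate littermates to screening or none, test all at eight months, and fit genotype, experience and their interaction. Support for masking comes from a single line, so it may not occur in ours.
8. **Qualify any unchecked null.** Write: "No genotype difference was detected in mice with earlier accelerating rotarod experience; compensation through practice was not ruled out." Readers need the history beside the result to see that it is ambiguous.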